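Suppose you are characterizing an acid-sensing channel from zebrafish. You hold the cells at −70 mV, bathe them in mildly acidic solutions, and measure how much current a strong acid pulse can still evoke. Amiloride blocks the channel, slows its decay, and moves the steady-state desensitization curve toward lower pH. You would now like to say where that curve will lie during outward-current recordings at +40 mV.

You will have to measure it there, with and without drug. Copying the shift across assumes that gating effects ignore voltage, but amiloride is a cation, and depolarization drives it from the pore. In ASIC3, the desensitization shift almost disappears as block weakens, even though the slowed decay persists. Your fish channel may differ, so compare block, decay and the control-minus-drug midpoint separately at both voltages. Could an extracellular mutant settle the matter instead? No, because a mutation can erase the shift by disturbing desensitization while leaving binding intact.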